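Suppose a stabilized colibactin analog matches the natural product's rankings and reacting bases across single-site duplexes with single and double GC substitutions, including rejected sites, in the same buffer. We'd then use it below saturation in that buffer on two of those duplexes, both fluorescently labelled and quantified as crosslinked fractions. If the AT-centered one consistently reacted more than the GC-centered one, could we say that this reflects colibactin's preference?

Best answer. Unequal labelling won't mislead you, since each fraction is calculated within its own lane.

You are inferring a natural molecule's selectivity from a modified copy. That goes wrong when the modification removes a group that both favours one site and disfavours others, because the order can flip. This is probably why a colibactin analog with a neutral center can prefer GC-centered DNA and barely react at the native site.

But that error requires the two agents to rank sites differently. Yours would agree on these very duplexes, in this buffer, down to the bases attacked and the sites refused. That is what qualifies a surrogate. So yes, run the comparison as planned and report the AT preference as reflecting colibactin's under those conditions. No further validation is needed for that claim.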